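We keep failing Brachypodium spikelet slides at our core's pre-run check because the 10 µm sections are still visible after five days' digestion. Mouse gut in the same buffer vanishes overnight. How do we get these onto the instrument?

Your slides may well be ready already. Proteinase K and detergent remove protein and lipid, which makes gut disappear, but leave cellulose, lignin and silica. A fully digested spikelet can therefore stay visible and still give good data, so waiting for transparency could reject every usable slide. Ask the core to judge these on fluorescence background, DAPI staining and a pilot run.

1. Inspect the slides you have. The gel should be flat and attached, without bubbles or lifting over the tissue. Visible walls and glume outlines are fine, and are no reason to digest again.
2. On the run day, check autofluorescence at 10× in the DAPI channel before staining. If background is high, photobleach for three hours and compare at identical settings, extending to six if needed. Autofluorescence is the likeliest real obstacle, because it competes with the transcript signal.
3. Wash and stain your best slide with DAPI and PolyT, then check that nuclei stand out and focus sharply through the section. Look in the readout channels too, concentrating on the floral tissues you need, since lignified bracts may always be bright.
4. Run one slide with a small imaging region, agreeing beforehand who pays if it fails. Look for distinct spots, blank barcode counts well below those of expressed genes, and known markers in the right places. A verification probe for an abundant Brachypodium transcript is a cheaper first test if you have one.

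If the pilot has persistent background, extend ethanol extraction on new sections to remove chlorophyll, and use younger spikelets where the biology allows. If background is low but signal is weak, check RNA quality from the block. With good RNA, try a short cellulase and pectinase treatment, comparing 0, 10 and 30 minutes with RNase inhibitor, because these enzymes can carry RNases and loosen sections. Avoid bleach or alkaline clearing, which damages RNA.

For the next batch, photobleach in 70% ethanol for three to eight hours before hybridisation, checking autofluorescence before and after. Digest for one day at 47 °C, then hold in clearing buffer without enzyme at 37 °C for one to four days until your run. These timings may need adjusting for Brachypodium, especially older spikelets, so compare against your five-day slides. There is no established autofluorescence cutoff, so give the core photographs and fluorescence images of a visible section that imaged well to use as its plant reference.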